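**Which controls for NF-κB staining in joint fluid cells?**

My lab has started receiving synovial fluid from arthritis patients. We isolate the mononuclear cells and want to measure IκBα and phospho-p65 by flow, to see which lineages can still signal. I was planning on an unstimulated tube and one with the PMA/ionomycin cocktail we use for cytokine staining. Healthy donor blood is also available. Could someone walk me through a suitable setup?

PMA alone should serve for your lymphocytes, and you need LPS for monocytes. In healthy PBMCs, PMA activates NF-κB in essentially the entire T and B cell populations. Ionomycin matters for cytokine production, but protein kinase C can activate IκB kinase without it. Monocytes show no robust PMA response in this assay, so you can't count on your cocktail to validate their gate.

1. Prepare healthy PBMCs alongside each fluid sample, handling both identically.
2. Split each into vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS tubes.
3. Hold them in a 37°C water bath for 30 minutes.
4. Add ten volumes of fixative and leave for 10 minutes at 37°C.
5. Wash, then permeabilize in methanol-based buffer for 30 minutes on ice.
6. Wash, block and stain for IκBα, phospho-p65 (S529 or S536), CD3, CD20 and HLA-DR. Test any CD14 or CD19 clone under these conditions before relying on it.
7. Gate T and B cells, then approximate monocytes as HLA-DR-positive cells lacking CD3 and CD20. That gate will include other myeloid cells.
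8. Overlay each lineage on its own vehicle control, looking for falling IκBα together with rising phospho-p65.

Read the healthy sample first. With PMA, both lymphocyte peaks should move as a whole, although they may still overlap vehicle. With LPS, only monocytes should move. If many healthy T cells remain IκBα-high after PMA, don't explain it away as a lack of ionomycin. Check your stock, incubation temperature and fixation.

The evidence behind these expectations is thin and concerns healthy blood cells cultured overnight, at one dose and time. Cells from an inflamed joint may already be activated or respond differently. Run a pilot to establish their baseline and each marker's shift, and confirm the blood pattern too if you use freshly isolated cells.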